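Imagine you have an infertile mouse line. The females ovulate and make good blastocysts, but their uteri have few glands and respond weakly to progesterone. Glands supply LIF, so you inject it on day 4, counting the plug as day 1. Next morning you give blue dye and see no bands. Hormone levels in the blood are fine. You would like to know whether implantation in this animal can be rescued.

That blank uterus comes from two events that have to meet. Progesterone prepares the tissue, and LIF then triggers attachment. When the progesterone response is weak, preparation can run late, and your protein has come and gone before the uterus can use it. So the injection has to follow the mutant's clock.

First, read that clock. Collect mutants on days 4 and 5 and compare them with day 4 controls. Measure the progesterone targets Ihh, Hdc and Fst, and the estrogen target Ltf. You are looking for low progesterone targets and high Ltf that later normalize. Don't be reassured by receptor levels, Msx1 or proliferation, which can all look normal.

Second, inject when the match is closest. With one attempt and no profile, choose day 5 for a mutant like this. Give 50 µg LIF intraperitoneally at nine in the morning, then give dye and collect on day 6.

Third, collect vehicle-treated mutants that same day, because some implant by themselves. Stain for COX2 around the embryos, and include a day 4 injection group if you can afford it.

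Fourth, examine decidualization at equal times after attachment, meaning day 7 mutants against day 6 controls. You may have plenty of sites but low Bmp2 and Wnt4, with vessels entering the primary decidual zone, which should have none.

Fifth, ask whether longer priming repairs this by inducing diapause in both genotypes. Ovariectomize on the morning of day 4. Give 2 mg progesterone under the skin daily from day 5 until collection. On day 9, give 25 ng estradiol subcutaneously plus 50 µg LIF. Score attachment on day 10 and decidualization on days 11 and 13. Both can reach control levels, though that doesn't promise pups.

All this rests on one line, the uterine Sav1 knockout, so measure your own lag. Keep day 4 for glandless mice with normal progesterone responses. And if the receptor is absent or its targets never recover, don't expect waiting to help.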